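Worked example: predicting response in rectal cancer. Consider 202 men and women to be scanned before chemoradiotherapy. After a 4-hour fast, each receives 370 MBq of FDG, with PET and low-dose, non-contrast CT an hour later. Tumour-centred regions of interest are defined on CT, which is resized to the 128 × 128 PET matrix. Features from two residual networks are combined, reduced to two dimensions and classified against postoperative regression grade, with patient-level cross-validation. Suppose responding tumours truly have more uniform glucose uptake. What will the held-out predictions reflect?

FDG is excreted in urine, so the bladder can be very bright, and the uterus and prostate may also take up tracer. Could the networks be reading these neighbours? The regions are centred on the tumour using CT anatomy, so other organs contribute mainly some spill-over at the edges. To drive successful predictions in unseen patients, that signal would have to track regression grade, and there is little reason for urine activity to do so. It should mostly add noise. The held-out predictions will therefore chiefly reflect the tumour itself, with more uniform uptake favouring predicted response, to the extent that this pattern survives the coarse pixels and reduction to two dimensions.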